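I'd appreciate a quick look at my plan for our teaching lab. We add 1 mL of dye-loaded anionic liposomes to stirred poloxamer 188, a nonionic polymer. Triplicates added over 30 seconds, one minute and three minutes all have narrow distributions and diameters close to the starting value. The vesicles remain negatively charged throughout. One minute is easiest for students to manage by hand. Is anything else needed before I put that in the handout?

Comparing a few gradual additions and stopping when they agree can conceal aggregation common to them all. That risk arises with oppositely charged polymers, where vesicles that have already switched sign probably grab newcomers, and it warrants a near-instant injection test.

Your poloxamer is nonionic and your vesicles stay negative, so early and late arrivals repel one another. Your comparison is sufficient.

Specify one minute, fix the concentrations and stirring speed, and have students measure size and polydispersity before and after coating. Anything within your tested timing range is acceptable.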